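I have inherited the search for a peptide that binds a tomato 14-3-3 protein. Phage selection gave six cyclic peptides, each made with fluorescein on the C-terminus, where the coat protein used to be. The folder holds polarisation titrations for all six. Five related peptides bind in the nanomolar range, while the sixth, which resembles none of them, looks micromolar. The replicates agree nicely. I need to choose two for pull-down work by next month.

Before I cross off the sixth, what was actually measured? Each curve describes a peptide joined to a dye. That end tolerated phage, but fluorescein and its linker are chemically different and could hit the protein or distort the ring. A nanomolar binder can look micromolar this way, with perfectly good replicates. I would also be losing a whole family.

So I need all six unlabelled, plus N-terminally labelled versions with matching short spacers. If the budget covers only one set, I will buy the unlabelled one.

I will titrate protein into about 1 nM of each conjugate and fit with the quadratic binding equation. A gap between label positions well beyond replicate scatter would point to interference. The ranking itself will come from surface plasmon resonance on the unlabelled peptides.

The sixth may really be poor, since multivalent phage can carry weak binders through selection. I do not know how often dyes mislead, so I will drop it only if it is also weak unlabelled. Once the winners have biotin attached for pull-downs, I must measure them again.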